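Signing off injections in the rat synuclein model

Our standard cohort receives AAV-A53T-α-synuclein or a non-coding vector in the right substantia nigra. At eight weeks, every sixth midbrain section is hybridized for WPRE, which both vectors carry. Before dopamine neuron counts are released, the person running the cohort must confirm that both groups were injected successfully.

1. Record beforehand that controls should look weaker and punctate. Their RNA probably stays nuclear or decays faster, whereas synuclein RNA fills cells. Expect this even with a higher control dose and substantial synuclein toxicity.
2. Confirm doses by droplet digital PCR, because qPCR can differ about twofold.
3. Set detection using pilot and uninjected sections, so isolated puncta count. Inspect the pattern at high power with a nuclear counterstain.
4. Outline the territory containing labeled cells across sections, and divide its area within the nigra by total nigral area. Density and positive-pixel area would penalize controls for unfilled cells.
5. Accept faint puncta throughout the target, but investigate absent or misplaced labeling. Never normalize counts to density or share an intensity cutoff between constructs, since RNA handling biases both.
6. To demonstrate equal delivery, measure vector DNA in extra rats before degeneration. Do not increase the control dose to match staining, because that risks gliosis.

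The supporting evidence is thin and these safeguards are unvalidated, so check new constructs against tissue DNA.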